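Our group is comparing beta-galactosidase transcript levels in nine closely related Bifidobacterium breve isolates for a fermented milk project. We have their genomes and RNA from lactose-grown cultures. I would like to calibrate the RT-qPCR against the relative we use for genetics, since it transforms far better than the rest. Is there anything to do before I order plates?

First find out why it transforms so well. It may lack a restriction-modification system, and the missing methylation can alter expression despite close kinship. In group B Streptococcus, BM110 is easy to transform and unusually low in nanR transcript because it lacks SagCOH1II, which some nine in ten of its CC17 relatives possess.

Compare intact restriction-modification genes across your genomes. Where carriage differs, confirm activity with an enzyme blocked by that methylation, which should leave carrier DNA uncut. Then look for the recognition motif directly upstream of your gene.

Set your dilutions from a cDNA series on one carrier and one noncarrier, remembering that a twofold increase lowers Cq by one cycle at full efficiency. Keep both on each plate and compare normalized expression by carriage, using isolates as replicates. If isolates that share your reference's systems still differ from it, investigate other causes.

Your gene could go up, go down or be unaffected, so only measurement will tell. If everyone shares the same active systems, you can set this concern aside.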